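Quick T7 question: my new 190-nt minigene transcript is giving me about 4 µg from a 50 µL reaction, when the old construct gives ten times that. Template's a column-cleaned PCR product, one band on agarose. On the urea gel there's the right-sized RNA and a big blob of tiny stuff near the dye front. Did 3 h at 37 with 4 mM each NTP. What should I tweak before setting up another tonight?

My best bet is abortive initiation caused by the new construct's first few transcribed bases. The full-length band shows that the promoter works, while the blob suggests that T7 keeps releasing short products before it gets going. Compare the first ten or so bases with the old construct. T7 strongly prefers to start with two or three guanosines, and early uridines make it more likely to abort.

If the start looks poor, order a forward primer that gives it the old construct's opening bases, provided your experiment tolerates the changed 5′ end. Include five or six extra bases upstream of the promoter too, since a promoter flush with the end of a PCR product can work less well.

For tonight, check the magnesium first. Your NTPs total 16 mM and bind it roughly one for one, so a standard buffer supplying 6 mM leaves you short. I'd set up 20 µL reactions at 20, 25 and 30 mM total magnesium chloride, each with about 0.5 µg of template and fresh DTT at 5 to 10 mM, for four hours at 37 °C. Add pyrophosphatase if you have it. With a high-yield kit, leave the magnesium alone and try doubling the template and running overnight, as short transcripts need many initiation events.

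Run the old template alongside, plus a tube containing both. If the old one also does badly, replace the enzyme and NTPs. If it works alone but collapses in the mixture, suspect salt or RNase carried over with the new template, and phenol extract and ethanol precipitate that DNA. RNase is less likely if your full-length band is sharp with no smear beneath it.

If you just need RNA tomorrow, scale up to 250 µL, which should give about 20 µg at the present yield. Gel purify before quantifying, because abortive products and leftover nucleotides inflate the A260.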